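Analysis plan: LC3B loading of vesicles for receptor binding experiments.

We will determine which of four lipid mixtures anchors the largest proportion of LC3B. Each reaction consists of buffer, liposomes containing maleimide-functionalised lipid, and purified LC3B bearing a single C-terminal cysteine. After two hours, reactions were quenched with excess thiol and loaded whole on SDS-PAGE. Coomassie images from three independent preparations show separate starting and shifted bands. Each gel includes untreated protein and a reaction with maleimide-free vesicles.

The usual readout is the shifted band's share of total LC3B, and its weakness is that anything else at that position gets counted as lipidated protein. In enzymatic reconstitutions, ATG7 and ATP generate soluble AMPylated LC3B that can do exactly this. Those experiments need the liposomes pelleted, both fractions measured, and a control without ATG3.

Here, attachment occurs through a direct reaction between cysteine and maleimide. With neither ATG7 nor ATP present, AMPylated LC3B cannot form. We will therefore quantify the existing whole-reaction lanes as follows.

1. We will confirm that the images are unsaturated and that loading falls within the linear range of Coomassie staining. Overloaded samples will be diluted and rerun.
2. We will locate the starting species using untreated protein. The maleimide-free reaction will show whether the shift depends on the reactive lipid.
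3. We will integrate the starting and shifted bands using consistent boundaries, subtracting nearby background from each.
4. For every lane, we will calculate **% anchored = 100 × shifted intensity / total LC3B intensity**. Because this ratio is taken within a lane, modest loading differences require no further normalisation.
5. We will display all three values for each lipid mixture, together with their mean and standard deviation. Repeat lanes from one preparation will be averaged and counted as one observation.
6. We will compare mixtures within each preparation, so that variation between protein batches does not obscure the ranking.

The mixture with consistently highest coupling will go forward to the binding experiments. If the leading mixtures differ by less than the variation between repeats, we will report that the data do not separate them. All values will be described as two-hour yields, since a single endpoint does not establish a coupling rate.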